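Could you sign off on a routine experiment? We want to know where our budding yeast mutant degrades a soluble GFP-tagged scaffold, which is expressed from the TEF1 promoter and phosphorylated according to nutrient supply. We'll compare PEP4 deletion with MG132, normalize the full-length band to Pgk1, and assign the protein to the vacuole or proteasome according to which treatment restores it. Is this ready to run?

The assignment treats everything that follows a disruption as the work of its intended target. When other processes lean on the same equipment, they can fail too, and the wrong process gets the blame. Irradiating mice that lack the enzyme iNOS, to replace their marrow, can also spoil lymphocyte trapping in lymph nodes, so weak recruitment passes for weak proliferation.

Your deletion could similarly upset amino acid recycling, and possibly the phosphorylation that condemns the scaffold. You would then report vacuolar degradation for a protein destroyed somewhere else.

So it needs additions. Even near-complete rescue by pep4Δ can occur with no sign of delivery. Image wild type, mutant, pep4Δ and double mutant with CMAC to see where the protein collects. In the mutant with intact proteases, look for green vacuoles, and keep the 27 kDa region of the blot: free GFP's share of the signal should rise there and fall without Pep4. Run extracts with and without phosphatase to catch changed modification. If rescue is cytoplasmic, write that loss depends on vacuolar proteases, possibly indirectly.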